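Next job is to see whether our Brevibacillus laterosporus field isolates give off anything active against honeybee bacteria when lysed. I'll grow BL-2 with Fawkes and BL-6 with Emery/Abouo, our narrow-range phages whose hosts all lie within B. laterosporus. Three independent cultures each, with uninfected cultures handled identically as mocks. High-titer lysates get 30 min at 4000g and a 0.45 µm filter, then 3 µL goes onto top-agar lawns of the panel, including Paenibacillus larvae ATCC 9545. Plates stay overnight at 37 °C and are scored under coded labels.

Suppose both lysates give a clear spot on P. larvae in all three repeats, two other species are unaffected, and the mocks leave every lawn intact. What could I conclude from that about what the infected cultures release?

The first thing to weigh is that your phages pass through a 0.45 µm filter, so they will be in every spot. Productive infection of P. larvae is a poor explanation, though, given that their hosts all lie within B. laterosporus. Concentrated virions can sometimes kill without replicating, and 3 µL of a lysate at 10^9 per mL would deliver about three million particles, roughly tens per cell under the spot. But that still requires both preparations to attach to and damage a different genus, which makes it less likely than a soluble factor.

The other issue is that the mocks are largely unlysed. They show that the medium, handling and ordinary secretions don't account for the clearing, which matters because B. laterosporus often makes antimicrobials unprompted. They can't distinguish a compound induced by infection from one already in the cells and freed by lysis, or from a phage endolysin. That would matter if you claimed that infection switches on a bacterial product, but any of these would answer your question about what comes out on lysis. Two unaffected species also argue against something crudely toxic in the lysate.

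You could therefore conclude that both infected cultures reproducibly release filterable activity that kills or inhibits P. larvae ATCC 9545, shows some selectivity, and is undetectable in uninfected supernatants. A clear spot on a growing lawn doesn't separate killing from growth inhibition, and you wouldn't yet know whether the factor is bacterial or phage-encoded, or the same in both lysates. To narrow it down, compare a phage-depleted fraction, purified virions and mechanically lysed uninfected cells. Spot a dilution series too: I would expect the clearing to fade evenly without breaking into plaques.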